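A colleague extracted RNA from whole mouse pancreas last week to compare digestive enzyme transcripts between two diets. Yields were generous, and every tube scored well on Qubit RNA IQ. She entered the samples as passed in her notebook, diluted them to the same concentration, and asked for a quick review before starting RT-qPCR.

The pass is premature. Pancreas is rich in RNase, and IQ can flatter badly fragmented RNA that amplifies poorly. Even isolated neonatal pig islets are presumed degraded through culture day 1. She should obtain electrophoretic RNA integrity numbers (RIN), aim for 7 or more with both diets similar, and replace samples below 5. The evidence against IQ is slim and comes from pig islets, so she can test it in mice by comparing IQ, RIN and reference-gene Ct across intact and ruined extracts. Until then, IQ alone clears nothing.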